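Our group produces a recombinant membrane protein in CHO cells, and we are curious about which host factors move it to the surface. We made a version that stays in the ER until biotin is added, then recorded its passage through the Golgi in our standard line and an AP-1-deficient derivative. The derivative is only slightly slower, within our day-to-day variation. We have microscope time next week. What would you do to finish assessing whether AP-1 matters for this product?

Each point on your trace is the cargo that has entered the Golgi region minus all the cargo that has left, by any route. Without AP-1, one such route can be microtubule-dependent tubules that carry normally separated proteins together. A serious sorting defect can therefore produce a nearly ordinary trace.

Spend most of next week on a four-way comparison. Plate both lines in two sets, and give one set 10 µM nocodazole four hours ahead of biotin, leaving it in during imaging. Check that the Golgi disperses into stacks and that the standard line still exports your product. If it does not, this comparison cannot isolate the role of AP-1.

Collect two-hour movies, and use a Golgi marker to outline all the stacks. Score arrival on its own, because cargo that trickles in late makes departure look slow. From each peak onward, fit F(t) = A·exp(−t/τ) + C, or give the retained fraction if the signal stays level.

Now divide the deficient line's τ by the standard line's τ, once for untreated cells and once for nocodazole, and repeat on independent days. A distinctly higher ratio in nocodazole suggests that microtubules were covering for the missing adaptor.

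Next, examine the carriers without the drug. Count product-bearing tubules, and co-release a cargo that travels separately from your product in the standard line. Finding both in the same tubules in deficient cells points to failed sorting. If product lingers, image it at high resolution with Rab11, since recycling endosomes attached to stacks can be mistaken for Golgi.

This behavior is known mainly from GPI-anchored cargo in human cell lines, so let these comparisons decide whether it holds for your protein in CHO cells. A nocodazole defect would show that AP-1 supports microtubule-independent export, without telling you how much product it handles in normal culture.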